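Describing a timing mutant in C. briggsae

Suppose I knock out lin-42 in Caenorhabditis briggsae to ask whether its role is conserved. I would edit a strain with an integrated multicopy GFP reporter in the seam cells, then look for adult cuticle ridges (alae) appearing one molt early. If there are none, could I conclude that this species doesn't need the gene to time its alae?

That conclusion needs a reporter-free knockout. In C. elegans lin-42(ox461), the seam reporter scm::gfp (wIs51) almost eliminates otherwise near-universal early alae. Your species and transgene might behave differently, but similar interference would pass for evolutionary divergence.

Cross out the reporter and raise marked and unmarked mutant siblings in parallel with abundant food. View 20 or more of each at the third larval molt by differential interference contrast, comparing the proportions with any ridges and with complete ridges. If they match, use either line. If they differ, base your conclusion on the unmarked one.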